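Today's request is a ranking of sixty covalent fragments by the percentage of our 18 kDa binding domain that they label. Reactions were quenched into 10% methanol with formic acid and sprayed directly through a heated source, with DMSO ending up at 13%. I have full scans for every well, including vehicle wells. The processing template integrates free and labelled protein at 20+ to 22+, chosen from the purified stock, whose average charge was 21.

That template came from protein that never saw 13% DMSO. At this level, DMSO can pull charge down even after an acid quench, despite its reputation as a low-volatility supercharger. Multiplying 21 by 0.85–0.9 puts the centre near 18 or 19. I could therefore be dividing one weak tail by another, and any charging difference caused by a fragment could distort its rank.

Not every lab finds this drop, so the vehicle wells must decide. I will calculate their average charge as Σ(zI)/ΣI, with I the intensity at charge z, and find the run of adjacent states holding the most signal. It should contain the tallest peak and lose intensity when slid in either direction. I will also inspect several labelled wells and widen the selection if their envelopes differ.

Then I will extract both species at m/z = M/z + 1.007, using each one's own average mass. Percentage labelling is 100 × labelled/(labelled + free), summed over those states and assuming similar response. Only then will I sort the fragments.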